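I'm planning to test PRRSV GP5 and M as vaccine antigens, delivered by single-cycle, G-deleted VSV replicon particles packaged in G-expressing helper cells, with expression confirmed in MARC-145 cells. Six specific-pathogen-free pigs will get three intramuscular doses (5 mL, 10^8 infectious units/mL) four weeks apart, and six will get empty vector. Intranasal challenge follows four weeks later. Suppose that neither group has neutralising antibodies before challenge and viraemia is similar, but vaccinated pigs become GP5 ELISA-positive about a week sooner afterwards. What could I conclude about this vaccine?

You could conclude that this vaccine primed an antibody response to GP5, but induced no detectable neutralising antibodies before challenge and gave no measurable control of viraemia.

The evidence for priming is the earlier seroconversion. Both groups received the same vector and the same challenge, so a lead of about a week is best explained by immune memory of the encoded PRRSV antigen. That could reflect memory B cells, helper T cells or both.

It is natural to wonder whether a vector that cannot spread simply fails to immunise pigs. For that to explain the result, it would have to deliver too little antigen for the immune system to register, and the vaccinated pigs should then seroconvert on the same schedule as the controls. Their head start argues against that. Spread is also unnecessary for this kind of vaccine, since each particle amplifies its RNA and makes abundant protein in the cell it enters, and you are giving a substantial 5 × 10⁸ infectious units on each of three occasions.

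The outcome also fits the biology of GP5, whose small, glycan-shielded ectodomain is a poor target for neutralising antibodies. An ELISA counts binding antibodies whether or not they block infection, so an earlier signal need not bring lower viraemia. Six pigs per group could miss a modest benefit, but the fair description of GP5 and M in this formulation is priming without demonstrated protection.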